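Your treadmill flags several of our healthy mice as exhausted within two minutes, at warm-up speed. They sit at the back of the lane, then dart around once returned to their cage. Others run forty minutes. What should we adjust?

Those mice are almost certainly declining to run, since an exhausted mouse stays subdued in its cage. Automatic detection generally counts time or shocks at the rear, so it can't tell the difference. I'd adjust these, in order:

1. Familiarise them for three days, with five minutes on the stationary belt followed by five to ten at 6 to 10 m/min, then give a rest day. Inexperience is the likeliest cause.
2. Check the rear stimulus. If failures cluster in particular lanes, swap a good runner into one. Clean and dry any shock grid, confirm it works, and use the lowest effective approved setting. A soft brush often works well instead.
3. Make the front attractive by covering it with something dark, and test at a consistent time, ideally in the dark phase.
4. Start gently, with five minutes at about 6 m/min, then add 2 m/min every two minutes.
5. Confirm exhaustion by eye, for example ten continuous seconds at the rear despite prompting. Log warm-up stops as refusals, and keep any shock limit in place.

Retest the flagged mice after two days' rest, checking their feet and nails first. If a few still refuse, exclude them under a rule set beforehand and report the numbers per group. If many do, voluntary wheels are an alternative, though they measure activity rather than maximal endurance.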